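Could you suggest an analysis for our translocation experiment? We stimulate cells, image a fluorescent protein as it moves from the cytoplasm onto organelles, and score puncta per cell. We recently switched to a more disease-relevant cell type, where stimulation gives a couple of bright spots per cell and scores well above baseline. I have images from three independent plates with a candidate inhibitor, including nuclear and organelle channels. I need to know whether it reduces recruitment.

Choose the readout again before scoring the compound. Counts follow recruitment only when more recruitment makes more separate objects. If your cells collect the protein into one or two large puncta, an inhibitor can leave these smaller and dimmer but just as numerous. Your positive control would still work, because going from no spots to two is easy to count.

1. Look at stimulated and unstimulated controls to confirm the morphology. Overlay the segmentation and make sure its upper size limit keeps large clusters.
2. Sum the areas of all puncta in each cell. Also divide their mean fluorescence by the mean fluorescence of that cell's remaining cytoplasm, which helps correct for reporter expression. Cells without puncta have zero area and no defined ratio, so report their frequency.
3. If puncta are few and large, commit to area and the intensity ratio as your main readouts before seeing treatment p-values. This is the decision that matters most. A cutoff such as more than three puncta would call real responders negative.
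4. Summarize each well and compare control separation using (median₁ − median₂)/√(MAD₁² + MAD₂²). The subscripts denote the two control groups, and MAD is 1.4826 times the median absolute deviation across wells. Ideally, confirm that a weaker stimulus gives an intermediate value.
5. Run a time course, since the new cells may recruit more slowly and the compound may delay recruitment.
6. Test several doses with and without stimulation, reporting area, ratio and count across independent plates.

Reduced area and intensity with similar counts support less recruitment at that time. Check cell numbers for toxicity and the organelle channel for altered clustering, which also changes area. Evidence for this approach is limited to a little work with overexpressed parkin, so let your controls confirm it. Counts remain suitable for cells with many distinct puncta.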